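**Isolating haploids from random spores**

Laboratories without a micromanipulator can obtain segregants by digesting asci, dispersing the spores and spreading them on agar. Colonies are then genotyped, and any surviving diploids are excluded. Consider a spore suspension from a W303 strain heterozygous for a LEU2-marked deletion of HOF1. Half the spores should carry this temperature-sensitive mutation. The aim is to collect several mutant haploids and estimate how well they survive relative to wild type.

Most workers would first spread the suspension on YPD at 25°C, assuming that rich food and mild temperature give weak spores their best chance. However, W303 hof1Δ spores die under those conditions, while most grow at 25°C on synthetic glucose medium. Without the empty positions of a tetrad grid, the loss is easily overlooked.

Spread the spores directly on synthetic complete glucose agar, the same plates that should be used for dissecting this mutant. Supply all supplements, including leucine, adenine, histidine, tryptophan and uracil. Plate thinly and incubate at 25°C for approximately four to seven days. Pick colonies regardless of size, since choosing large ones favours wild type.

Score on synthetic leucine dropout plates, then divide Leu+ haploids by Leu− haploids. Equal survival gives a ratio near one. Maintain the mutants on synthetic medium at 25°C throughout, because rich medium also impairs vegetative cells, and freeze several small isolates promptly.

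This preference is established only for hof1Δ in W303. With other mutants, compare both media, and retain YPD wherever recovery is already good.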